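When cholesterol reverses an effect of 25-hydroxycholesterol (25-HC), it is tempting to conclude that cholesterol was limiting and upstream intermediates are irrelevant. That inference is unsafe. Both sterols normally inhibit SREBP-2, which drives cholesterol synthesis and uptake genes, so one expects repression to persist when they are combined. Yet in activated human CD4+ T cells, soluble cholesterol added with 25-HC restores SREBP-2 target transcripts, along with the IL-10 that 25-HC suppresses. An add-back demonstrates bypass only if the block stays in place.

Measure SREBP-2 targets in the rescue condition itself. Compare vehicle, 25-HC, cholesterol and both within each donor, reading transcripts alongside your phenotype. For T cells, a workable starting point is 2 µM 25-HC for 36 hours on plate-bound anti-CD3 (2 µg/ml) and anti-CD46 (5 µg/ml), in RPMI with 10% FBS and IL-2 (50 U/ml). Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S, and normalise to the control.

Why the transcripts recover is unsettled. Cholesterol may interfere with the action of 25-HC on SREBP-2, or the supplement or its carrier may keep 25-HC out of the cells. The qPCR reveals lost repression either way. It does not measure flux or identify what restores the phenotype, and cholesterol supply may still contribute.

If the transcripts stay low during rescue, bypass is likely. If they recover, test the carrier without cholesterol, and ask whether cholesterol rescues a statin block before claiming a shortage.

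To test the pathway independently, use 5 µM atorvastatin with and without 250 µM mevalonate. In these T cells, atorvastatin lowers IL-10 and mevalonate prevents the fall, which establishes a need for the mevalonate pathway without identifying the product required. Probe side branches directly, for which prenyltransferase inhibitors and add-backs of farnesyl or geranylgeranyl pyrophosphate are workable tools.

Transcript recovery is established for primary human CD4+ T cells activated through CD3 and CD46, at 36 hours, with cholesterol supplied as SyntheChol. LDL, other formulations, delayed addition and other cell types are untested, so assume neither that repression persists nor that it lifts there. The suppression of IL-10 by 25-HC remains valid, since the ambiguity concerns only the meaning of the rescue.

By default, include SREBP-2 target qPCR in every cholesterol rescue of 25-HC, and treat the rescue alone as insufficient to show that cholesterol was limiting or that upstream intermediates are dispensable.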